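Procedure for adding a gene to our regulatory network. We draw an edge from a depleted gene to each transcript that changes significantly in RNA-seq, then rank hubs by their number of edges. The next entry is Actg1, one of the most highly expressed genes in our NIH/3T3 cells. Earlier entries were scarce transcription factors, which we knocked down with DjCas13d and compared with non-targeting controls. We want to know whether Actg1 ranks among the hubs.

These profiles combine real responses with bystander cutting by target-activated Cas13d, which increases with target abundance.

1. Use hfCas13d for abundant targets such as Actg1, even at slightly lower knockdown. DjCas13d can shift hundreds of genes and create a false hub, whereas hfCas13d usually shifts far fewer.

2. Do not rely on intact rRNA or non-targeting controls. The distortion can spare rRNA, and control enzyme remains inactive.

3. Check whether targeting dims an untargeted fluorescent reporter, because other labs' findings are mixed.

4. Confirm key edges without Cas13, since hfCas13d can still cut some bystanders.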